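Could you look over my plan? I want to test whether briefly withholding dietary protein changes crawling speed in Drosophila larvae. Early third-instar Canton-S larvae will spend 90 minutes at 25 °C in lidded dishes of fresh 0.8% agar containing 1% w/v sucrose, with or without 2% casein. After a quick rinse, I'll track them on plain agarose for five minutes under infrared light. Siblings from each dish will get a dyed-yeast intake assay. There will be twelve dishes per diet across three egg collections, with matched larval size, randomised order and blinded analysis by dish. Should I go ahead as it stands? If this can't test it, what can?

The first thing to consider is whether your dishes differ in protein or simply in having food at all. Both contain sucrose, so the larvae without casein still have sugar to use, and both offer the same moist, soft agar under a lid. Casein adds calories, but as a large protein it contributes little osmotic load. That makes this a fair test of withholding protein. Separating amino acid sensing from energy supply would be a later question about mechanism.

Next is whether ninety minutes is a sensible interval. Early third instars feed almost continuously and grow rapidly, so it is a meaningful interruption, yet too short to open much of a developmental gap. A longer treatment would risk differences in body length, which itself affects speed. Your size matching covers what remains, and the dyed-yeast assay gives an independent indication of whether feeding state has shifted. Because it uses siblings, the tracked animals are never refed.

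I also considered whether casein could alter crawling through contact. It dissolves poorly near its isoelectric point and may change the texture of the agar or cling to the cuticle. But larvae readily swallow suspended particles, and you rinse both groups and track them on identical plain agarose, so traction during the measurement should be comparable. Any arousal from rinsing is shared, while randomised order spreads drift across the diets.

Finally, larvae from one dish are not independent, which your analysis already respects. Twelve dishes per diet across three collections should reveal an effect somewhat larger than the variation between dishes, although a subtle one could escape. A flat result would still put useful bounds on the effect of this particular interval.

Go ahead as it stands. I am fairly sure the design will give you an interpretable answer, whichever way the speeds fall.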